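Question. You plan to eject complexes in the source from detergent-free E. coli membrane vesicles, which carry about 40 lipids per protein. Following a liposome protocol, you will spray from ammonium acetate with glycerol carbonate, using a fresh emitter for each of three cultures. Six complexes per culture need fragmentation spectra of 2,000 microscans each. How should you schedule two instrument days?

Model answer. Carryover between cultures is the obvious concern, but fresh emitters remove it.

The timetable rests on a recipe developed for material of very different composition. An additive chosen to disperse a large excess of matrix may be stronger than a leaner sample needs, while leaving that sample's own weaknesses untreated.

Here the matrix is lipid. Liposomes carry up to 1,000 lipids per protein, so these vesicles probably need much milder supercharging. They are also crowded and tend to aggregate. A schedule that assumes uninterrupted spray is therefore likely to be optimistic, and could leave replicates incomplete.

Match the supercharger to the membrane before allocating time. Plain glycerol, although normally removed before native MS, supercharges mildly and stabilizes these vesicles, supporting about two hours of spray. Prepare each sample in 500 mM ammonium acetate with 5% (v/v) glycerol as a starting concentration, at about 300 μg/mL protein. Spend the first morning comparing aliquots with and without glycerol at identical settings, looking for more resolved complexes and a signal that outlasts a full acquisition. Then divide the eighteen spectra into blocks that fit within the measured spray lifetime.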